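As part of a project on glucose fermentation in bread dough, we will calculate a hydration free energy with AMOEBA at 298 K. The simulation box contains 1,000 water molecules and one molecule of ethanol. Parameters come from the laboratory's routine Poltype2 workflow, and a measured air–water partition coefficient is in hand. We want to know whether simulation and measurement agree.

Most modelers would start with the customary scaling of hydroxyl oxygen quadrupoles to 0.7, and that is correct here. Scaling causes trouble in dilute glucose, where weakened hydrogen bonding accumulates over five hydroxyls to roughly 5 kcal/mol and full quadrupoles are preferable. Our solute is ethanol, the kind of small alcohol for which the correction was tuned. We will therefore keep it and run three replicates. Hydration will be calculated as the vacuum electrostatic switching-off free energy minus the aqueous electrostatic and van der Waals ones, then compared with the measurement.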